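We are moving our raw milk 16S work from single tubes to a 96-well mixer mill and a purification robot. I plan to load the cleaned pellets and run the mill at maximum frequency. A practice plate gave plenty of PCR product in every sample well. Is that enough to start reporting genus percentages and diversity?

No. Milling alone can give ample product yet underrepresent Staphylococcus and Streptococcus and reduce Shannon diversity. Before milling, incubate with lysozyme and mutanolysin at 37 °C, then proteinase K at 55 °C. Thirty minutes each is enough.

Maximum frequency may not be the most accurate. Mill a digested whole-cell standard containing those genera, Gram-negatives and Corynebacterium at mild and harsh settings, and pick whichever best matches its stated composition.

Experience differs among labs, so confirm the benefit by sequencing replicate wells of one milk with and without enzymes.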